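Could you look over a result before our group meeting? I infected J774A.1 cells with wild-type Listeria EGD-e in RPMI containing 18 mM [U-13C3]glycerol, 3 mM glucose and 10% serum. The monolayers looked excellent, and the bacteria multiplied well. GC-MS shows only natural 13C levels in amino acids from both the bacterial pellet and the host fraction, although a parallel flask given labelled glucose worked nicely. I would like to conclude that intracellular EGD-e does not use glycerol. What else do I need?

Glycerol in the medium must pass through the macrophage before it reaches the bacteria, so two unlabelled fractions point to failed delivery. In these cells, even 2.5 mM glucose can abolish labelling from glycerol while the culture thrives. Your labelled-glucose flask shows that the analysis works, but does not show that glycerol arrived. Present this run as uninformative and repeat it as follows.

1. Grow the macrophages in their usual medium with glucose.
2. When you infect, wash them and switch to glucose-free RPMI with 20 mM [U-13C3]glycerol and 2 mM glutamine. This is the decisive change, and every later medium must also lack glucose. Dialysed serum is a reasonable but untested precaution.
3. Infect with EGD-e and, if available, run a mutant unable to catabolise glycerol in parallel.
4. Harvest after about six hours, since long withdrawal damages the host. Check viability and bacterial counts against a glucose-fed infection.
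5. Separate bacteria from host material, hydrolyse each protein fraction, and derivatise the amino acids for GC-MS.
6. Correct for natural abundance. Calculate percentage 13C excess as 100 × Σ(i × fᵢ)/n, where fᵢ is the fraction of molecules carrying i labelled carbons out of n.

Look for around 5–10% excess in bacterial alanine, aspartate and glutamate, with a percent or two in the host. Such a gap makes direct use likely, and a drop of tenfold or more in the mutant would confirm it. Pay particular attention to triply labelled aspartate, because Listeria makes its own aspartate but can import alanine. If both fractions remain blank, look for residual glucose.

Evidence for the glucose effect is narrow, and inhibited uptake is only a proposed explanation. You can check the effect by adding glucose back to one flask. Withdrawal may also increase reliance on glycerol, so your enrichments will not measure its contribution in glucose-fed cells.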